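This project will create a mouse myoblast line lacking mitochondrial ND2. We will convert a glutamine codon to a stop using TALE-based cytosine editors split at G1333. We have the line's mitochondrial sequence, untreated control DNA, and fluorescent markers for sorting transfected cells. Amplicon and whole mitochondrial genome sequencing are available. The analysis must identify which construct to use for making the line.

Editing reads arise when two TALEs bind neighbouring sites and their deaminase halves reassemble over the spacer. The placement of the halves influences which strand is edited, probably by setting how the enzyme faces the helix. Arbitrary placement could therefore make us discard a good site.

1. **Locate the cytosine.** Glutamine conversion edits the coding strand, which for ND2 is the light strand. We will verify that a thymine precedes the target.

2. **Design the binding sites.** Two TALEs per side will give spacers of 14–20 base pairs, with the target central and few other editable cytosines.

3. **Fix the orientation.** This is the key decision. G1333-C goes on the TALE recognizing the strand opposite the target, here the heavy strand. G1333-N goes on the light-strand TALE. Each monomer runs from mitochondrial targeting signal through TALE and deaminase half to uracil glycosylase inhibitor.

4. **Check it.** Support for this rule comes from one mouse cell line and is thinnest for light-strand targets. We will compare the reciprocal arrangement by sequencing sorted cells after a week.

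5. **Rank the pairings.** We will test all four in the better orientation, sequence the whole mitochondrial genome, and penalize off-target sites above 5% heteroplasmy.

6. **Calculate precision.** We will divide the mean cytosine-to-thymine frequency at non-target positions by the same mean in untreated cells. A ratio of one is background. Strong expression can give several times that, especially with active pairs.

7. **Lower expression if the ratio is high.** We will insert a hammerhead ribozyme between the stop codon and polyadenylation signal, join the monomers with T2A, or do both, aiming for about one. Cloning both halves together may require bacterial expression of the inhibitor DddIA.

8. **Recheck and repeat.** We will remeasure target editing, which may fall. A good pair edits roughly half the genomes in one round, so we will allow about four rounds to approach homoplasmy.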